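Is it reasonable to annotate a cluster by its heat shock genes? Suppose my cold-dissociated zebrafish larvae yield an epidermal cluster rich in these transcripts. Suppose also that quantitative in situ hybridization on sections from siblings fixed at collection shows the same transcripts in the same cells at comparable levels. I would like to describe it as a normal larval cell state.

Yes, that reading is sound. Heat shock RNA deserves suspicion when the only evidence comes from dissociated cells, because zebrafish larvae transcribe these genes even while being digested on ice. In that situation, you would need to compare against intact tissue. Your sections already provide that comparison. They were fixed before any digestion could take place, and they match the cluster in both cell identity and expression level. Annotate it as a native epidermal state, and show the sections as your supporting evidence.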